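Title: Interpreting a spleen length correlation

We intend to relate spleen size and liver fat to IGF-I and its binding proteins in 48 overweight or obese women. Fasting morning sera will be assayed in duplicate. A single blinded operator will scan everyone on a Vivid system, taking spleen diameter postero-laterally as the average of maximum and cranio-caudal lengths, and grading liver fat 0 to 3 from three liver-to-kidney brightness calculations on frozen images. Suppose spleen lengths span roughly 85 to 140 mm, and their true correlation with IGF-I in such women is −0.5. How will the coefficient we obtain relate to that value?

During the examination, the spleen moves with each breath and presents slightly different planes to the probe, but its actual size changes little. It can contract with hard exercise or prolonged breath-holding, neither of which accompanies an ordinary resting scan. The main uncertainty is therefore where the operator places the probe and callipers. A span of 85 to 140 mm among 48 women suggests a standard deviation of roughly 12 to 13 mm. Against that, a plausible reading error of 4 to 5 mm gives a reliability of about 0.85 to 0.90. Error would need to approach 10 mm to reduce a correlation of −0.5 to −0.3, which is unlikely with one operator averaging two lengths, even allowing for harder imaging in obesity. The more subjective liver fat grade does not enter this coefficient.

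IGF-I, meanwhile, circulates mostly in a long-lived complex with IGFBP-3 and the acid-labile subunit. Its concentration changes little during an overnight fast or a wait for venepuncture, and it survives routine serum handling well. Its binding proteins could hide it from assay antibodies, but standard total IGF-I assays release it and prevent rebinding. Duplicate measurement should leave an error of roughly 5 to 10%, small beside a between-woman spread of perhaps 30%.

Taking rough reliabilities of 0.87 for spleen length and 0.93 for IGF-I, the true correlation is multiplied by the square root of their product, about 0.9.

The coefficient should thus be close to the true value and slightly weaker on average, at around −0.45. Sampling will matter much more than this attenuation: with 48 women, about 95% of such studies would give values between roughly −0.2 and −0.65. A moderate inverse correlation should usually be evident, and ultrasound variability is unlikely to conceal it.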